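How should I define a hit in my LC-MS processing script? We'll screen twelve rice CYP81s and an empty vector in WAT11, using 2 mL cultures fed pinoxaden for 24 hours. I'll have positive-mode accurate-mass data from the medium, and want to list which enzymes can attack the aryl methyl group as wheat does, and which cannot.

**Best answer:** You're inferring a first step from whatever remains a day later. When that step opens the way to further reactions, its evidence may end up entirely in a downstream compound.

Attack on this methyl group creates a primary alcohol, which can pass through the aldehyde to the acid, beyond the reach of yeast reductases. A simple "plus oxygen" filter would then reject true hits.

For this herbicide and enzyme family, expect the acid, although which enzyme finishes the oxidation is unknown. Set the de-esterified parent to 317.186, and search for 347.160 (acid), 333.181 (alcohol) and 331.165 (aldehyde). Keep the intensity cutoff low, require a signal above the empty vector, and confirm hits by fragmentation. Have the script label the rest "retest in microsomes", because intact cells can miss activity even when they handle an easier substrate.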